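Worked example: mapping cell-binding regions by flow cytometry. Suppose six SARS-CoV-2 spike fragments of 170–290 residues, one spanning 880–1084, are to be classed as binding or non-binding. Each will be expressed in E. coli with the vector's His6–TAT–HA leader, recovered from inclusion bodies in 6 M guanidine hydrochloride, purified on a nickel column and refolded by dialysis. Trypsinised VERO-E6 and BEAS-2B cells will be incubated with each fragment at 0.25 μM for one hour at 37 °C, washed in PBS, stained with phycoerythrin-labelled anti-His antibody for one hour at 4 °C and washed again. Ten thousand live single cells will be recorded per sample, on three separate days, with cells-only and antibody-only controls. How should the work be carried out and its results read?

The fragments should be remade without TAT before any is classed as binding. With the present leader, all six are likely to stain both cell lines above the controls, and that would not locate a cell-binding region.

The question is whether something shared by the fragments could stick to cells by itself. His6 is an unlikely culprit, since it is small and mostly uncharged at physiological pH, and HA is similarly innocuous. TAT, however, is an arginine-rich cell-penetrating peptide that attaches its cargo to heparan sulphate and other negatively charged surface molecules. An hour at 0.25 μM gives it ample opportunity. Some protein will be internalised at 37 °C, but PBS washes remove surface-bound TAT poorly, and anti-His will detect what remains. Trypsinising beforehand may reduce the available proteoglycans, but is unlikely to abolish attachment.

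Neither control reveals this, because neither contains a TAT-bearing protein. Even differences between fragments could reflect charge, aggregation after refolding, uptake or tag accessibility. Ten thousand cells on three days would simply measure the artefact precisely.

Use a His-only or His–HA leader, and check that each refolded fragment is soluble and unaggregated. Include an unrelated protein of similar size, tagged and refolded in the same way, as the negative control. Detach the cells with EDTA to preserve surface proteins, and incubate at 4 °C to limit uptake. Compare median phycoerythrin fluorescence with the control protein, treating each day as one replicate.

A fragment, including 880–1084, can then be classed as binding if it reproducibly exceeds that control in a concentration-dependent way, ideally with competition by untagged fragment. One that matches the control is non-binding under these conditions. Positive signals from the original TAT fusions cannot be assigned to the spike sequence.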